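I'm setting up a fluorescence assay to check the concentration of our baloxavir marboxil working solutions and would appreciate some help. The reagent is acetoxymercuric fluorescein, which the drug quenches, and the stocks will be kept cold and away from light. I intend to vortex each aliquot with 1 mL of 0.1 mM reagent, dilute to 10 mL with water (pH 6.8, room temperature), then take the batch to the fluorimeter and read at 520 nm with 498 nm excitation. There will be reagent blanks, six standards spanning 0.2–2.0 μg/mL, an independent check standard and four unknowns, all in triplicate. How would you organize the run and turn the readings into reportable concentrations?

Your standards and unknowns could differ in how long they wait after mixing. However, mercury–sulfur association is generally fast, and the drug's ester-like prodrug group should survive minutes at pH 6.8. Drift would need to reach several percent of the quench between flasks to matter, which seems unlikely. Rereading an early standard at the end will cover it.

They could also differ in solvent. Fluorescein is pH-sensitive near 6.8, and thiols or halides can bind the mercury, so a blank won't cancel anything present only in the unknowns. For simple working solutions, matching the diluent and aliquot volume handles this.

Your batch plan should work. Bring the aliquots to room temperature, use one reagent preparation, keep the flasks shaded, and intersperse blanks, standards and unknowns at fixed instrument settings. Subtract each reading from the mean reagent blank, fit this decrease against final standard concentration, and inspect the residuals for curvature. Require the independent check to meet a preset limit, such as ±5%. For each unknown, calculate (decrease − intercept)/slope, then multiply by 10 mL divided by the aliquot volume in mL and by any earlier dilution. Report the triplicate mean and standard deviation, rerun anything outside 0.2–2.0 μg/mL, and collect the waste as mercury waste.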